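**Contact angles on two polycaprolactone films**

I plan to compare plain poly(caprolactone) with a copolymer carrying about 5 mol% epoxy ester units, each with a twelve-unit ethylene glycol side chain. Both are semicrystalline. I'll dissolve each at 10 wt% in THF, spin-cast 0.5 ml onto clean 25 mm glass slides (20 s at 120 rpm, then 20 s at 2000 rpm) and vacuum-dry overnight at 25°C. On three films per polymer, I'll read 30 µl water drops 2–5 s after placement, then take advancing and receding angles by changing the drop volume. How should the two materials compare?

The side chains matter more than 5 mol% suggests. Twelve ethylene glycol units weigh about 530 g/mol, against 114 for a caprolactone unit, so they make up roughly a fifth of the copolymer by mass. They should lie mainly in the amorphous regions, which are mobile at room temperature, allowing them to reach the surface and hydrate on contact with water.

Could reading the drops after only 2–5 s miss this? A surface dried under vacuum may partly bury its polar chains, so an early reading could understate the eventual difference. However, with this much ethylene glycol, some should already be at or just beneath the surface, and the receding measurement probes an area that has been wet for longer. The timing could therefore affect the size of the gap, but is unlikely to reverse it. Crystalline texture will add some pinning and scatter to both materials, which your three films will help you gauge.

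As a rough estimate, plain poly(caprolactone) should give a static angle of 70–80°, with the copolymer lower by several degrees to a few tens of degrees. The advancing angle should fall less, because it is sensitive to the hydrophobic parts of the dry surface, while the receding angle responds to the hydrated side chains.

The copolymer should be the more wettable material, with lower static and advancing angles, a markedly lower receding angle and probably greater hysteresis.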